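What does an unlabelled cell tell you? In developing mouse cortex, a small tracer injection marks neurons projecting to lower brain regions, but misses the earliest-born group. Assign all the blank cells to the other class, and you can get the birth order backwards. The general point is that a tool can work beautifully while omitting a whole subgroup.

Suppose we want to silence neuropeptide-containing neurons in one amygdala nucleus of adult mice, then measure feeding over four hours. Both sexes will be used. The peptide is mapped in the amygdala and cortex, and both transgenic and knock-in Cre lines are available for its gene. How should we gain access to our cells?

Notice that we define the population one way and must reach it another. Whoever falls between the two carries on functioning. Cre is our tracer, and the amygdala neurons could be our overlooked group, so unchanged feeding might make us dismiss them wrongly.

We can only suspect that in these mice. In flies it happens: peptide maps put sNPF in four small ventrolateral and two dorsolateral clock neurons per hemisphere, yet one sNPF-GAL4 line labels about none in females and under 0.5 of each in males, on the sparse evidence available. So pilot each Cre line in both sexes. Identify your neurons by peptide or transcript staining, count how many carry the silencer, and choose by that fraction.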